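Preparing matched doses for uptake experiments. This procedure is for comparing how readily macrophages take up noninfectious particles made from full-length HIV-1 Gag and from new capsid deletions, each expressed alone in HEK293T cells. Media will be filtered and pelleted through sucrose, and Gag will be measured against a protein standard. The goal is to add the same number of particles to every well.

The usual calculation divides the amount of pelleted Gag by the amount per particle, which assumes that the protein is in normal particles. Gag lacking the capsid N-terminal domain gives a substantial band in this system while its producer cells show membrane patches and no recognizable particles. A particle dose calculated from that band has no basis. Other deletions may behave normally, so qualify each one.

1. Produce each mutant beside full-length Gag and empty vector, to provide references.
2. After 48 hours, harvest the medium and preserve those cells in 2.5% glutaraldehyde, so that images and bands describe one transfection.
3. View 60–80 nm sections by electron microscopy at 50,000×. Start again if the full-length control lacks spheres near 100 nm, because the comparison depends on it.
4. Mark mutants with only patches as abnormally assembled. Image their detergent-free pellets beside the control before calling them particle-free, as sections could overlook irregular particles.
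5. Calculate particle doses only for constructs showing normal spherical buds and free particles, and leave the others out of the comparison.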